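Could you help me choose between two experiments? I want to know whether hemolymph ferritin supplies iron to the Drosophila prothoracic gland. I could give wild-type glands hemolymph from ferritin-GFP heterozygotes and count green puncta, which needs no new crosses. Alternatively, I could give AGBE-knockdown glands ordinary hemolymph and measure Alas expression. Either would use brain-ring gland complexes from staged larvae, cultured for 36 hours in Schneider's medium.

People usually fret about the explants deteriorating, but 36 hours is well short of the changes in morphology seen by day four.

What separates your options is that one watches the courier and the other watches the effect of the delivery. A courier with an enormous load can meet demand in numbers too small to detect. Fitting it with a bulky marker may even keep it out.

A ferritin cage takes up to 4,500 iron atoms, and those from heterozygotes probably include just a few tagged subunits. Per atom of iron, that is about a thousand times dimmer than tagged transferrin. Counting puncta is thus liable to tell you that ferritin contributes nothing. Ferritin-GFP can in fact be undetectable in this gland despite evidence that ferritin feeds it, though we don't know whether dimness or interference with uptake is to blame.

Take the second route. AGBE-knockdown glands are functionally starved of iron and move vesicles normally, so they can both receive iron and show that it came. Alas should fall relative to medium-only controls, and their red fluorescence under ultraviolet light should fade. Rely on quantitative PCR for partial rescues, and use co-cultured fat body as your positive control.

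Because hemolymph contains other iron sources, compare donors raised on iron-supplemented and iron-chelated food, test ferric ammonium citrate alone, and include iron-fed transferrin-1 knockdown donors. Verify that knockdown by showing that their fat bodies no longer rescue. You have indirect support for ferritin when rescue depends on dietary iron, persists without transferrin, and cannot be copied by the free salt.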